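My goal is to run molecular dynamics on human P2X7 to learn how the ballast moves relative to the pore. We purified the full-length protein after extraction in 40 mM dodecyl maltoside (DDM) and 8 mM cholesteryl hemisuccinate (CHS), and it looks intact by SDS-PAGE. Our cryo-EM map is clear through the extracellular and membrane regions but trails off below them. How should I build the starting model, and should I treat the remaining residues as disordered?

Hold off on modeling disorder, because your extraction may explain that gap. Human P2X7 needs more CHS than rodent versions, and a shortage weakens cytoplasmic density while sparing the rest. Solubilize fresh membranes in 40 mM DDM with about 17 mM CHS, leaving later buffers unchanged. That concentration is a working value with no established optimum, so use 3D classification to check whether a larger fraction of particles now shows the cap, anchor and ballast. Refine the complete class and build your simulation model from it.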